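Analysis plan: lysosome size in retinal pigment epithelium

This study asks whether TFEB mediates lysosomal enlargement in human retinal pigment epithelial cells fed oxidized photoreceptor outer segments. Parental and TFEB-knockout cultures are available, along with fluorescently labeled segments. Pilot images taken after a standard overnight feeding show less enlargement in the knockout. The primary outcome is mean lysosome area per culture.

Uptake will be measured before outcomes are compared, because cells that ingest less can appear protected. Fed fibroblasts lacking TFEB and TFE3 can accumulate less dextran and no measurable added cholesterol from liposomes. Evidence across laboratories is inconsistent, so the analyst must establish whether our epithelial cells have any deficit.

Calibration will cover several doses and times, including early harvests and higher knockout doses. Load will equal internal tracer in treated cultures minus the vehicle value, each per milligram of protein, after washing and excluding surface signal. Imaging will confirm lysosomal delivery, and a brief dextran pulse will assess pinocytosis separately.

Each line will then receive doses yielding three common loads at one duration, with vehicle toxicity checks. An equal-dose arm will estimate the total effect.

Using remeasured, overlapping loads, we will fit area = genotype + load + genotype × load. Distinct curves will support a role after ingestion, whereas one curve will favor delivery. Absent overlap, the result will be declared unresolved. TFEB translocation and target induction will be tested in parental cells.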